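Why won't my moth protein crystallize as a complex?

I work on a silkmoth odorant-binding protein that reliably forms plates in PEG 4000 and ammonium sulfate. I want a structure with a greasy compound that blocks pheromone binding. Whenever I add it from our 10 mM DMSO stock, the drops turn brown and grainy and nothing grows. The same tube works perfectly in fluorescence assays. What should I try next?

Best answer: People usually add less compound, but that risks empty binding sites. Your blocker probably precipitates once the DMSO is diluted, which a protein-free drop will reveal. Change the stock solvent first. Dissolve the powder at 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 (all by volume) and 5 mM Tris-HCl pH 8.0, then add 0.2 µl per 2 µl drop. Surfactant micelles probably keep it dispersed. Support for this recipe is slim, so run DMSO drops alongside, and verify binding with an omit map.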